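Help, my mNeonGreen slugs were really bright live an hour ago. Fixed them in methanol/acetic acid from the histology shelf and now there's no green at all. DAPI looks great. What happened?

The fixative almost certainly denatured your mNeonGreen. Fluorescent proteins need their folded structure to glow, and methanol with acetic acid destroys it while preserving DNA well, hence the lovely DAPI.

For the next batch, use 4% methanol-free formaldehyde in phosphate buffer or PBS at about pH 7.4 for 20 to 30 minutes at room temperature. Check the pH, since ordinary Dicty buffers are more acidic. Wash three times, stain with about 1 µg/ml DAPI, adding 0.1% Triton if penetration is poor, and use an aqueous mountant. Avoid alcohol steps and image within a day or two. Look at one slug after fixing and again after mounting, so you can catch any loss before committing the rest. If it dims too much, try 2% for 15 minutes.

For the slugs you've already fixed, an hour in PBS is worth a try in case some signal is merely acid-quenched, but I wouldn't expect much. If they're precious, the protein is probably still there and may stain with an antibody against mNeonGreen, ideally one that recognizes the denatured form. Ordinary anti-GFP won't work, as the proteins are too different.

If any slugs are left on the original plate, you can redo this today.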